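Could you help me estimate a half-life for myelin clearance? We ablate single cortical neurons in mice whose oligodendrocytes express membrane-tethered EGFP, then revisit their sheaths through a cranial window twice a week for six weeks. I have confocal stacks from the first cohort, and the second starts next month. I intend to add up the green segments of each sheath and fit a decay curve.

Move the second cohort to two-photon imaging before fitting anything. A sheath without its axon can turn into bright pieces linked by thin, dim membrane. Confocal can miss those links, so your sums would probably give too short a half-life.

1. Excite at 920 nm at every visit, including baseline. A 20×, 1.0 NA water objective with 1.5 µm z-steps works.
2. Set power, averaging, and threshold on pilot sheaths that have already lost their axons, so the links exceed background.
3. Align baseline traces to later stacks, and inspect each apparent break in single slices with contrast raised.
4. Trace through dim links. Deduct only shortened ends and signal-free gaps over about 1.5 µm, a working convention.
5. Fit your curve to 100 × current length / baseline length.

Treat the first cohort's lengths as likely lower bounds. Evidence for this bias is qualitative, and two-photon may miss membrane too. To gauge it, image degenerating and healthy sheaths both ways in one session, looking for a confocal shortfall confined to the degenerating ones.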